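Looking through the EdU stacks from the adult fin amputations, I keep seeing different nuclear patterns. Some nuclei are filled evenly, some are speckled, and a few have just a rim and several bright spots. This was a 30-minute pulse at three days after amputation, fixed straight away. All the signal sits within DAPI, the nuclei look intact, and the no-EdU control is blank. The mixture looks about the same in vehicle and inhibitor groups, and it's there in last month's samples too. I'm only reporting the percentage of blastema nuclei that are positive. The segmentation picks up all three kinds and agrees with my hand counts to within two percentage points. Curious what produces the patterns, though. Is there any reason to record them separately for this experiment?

You're seeing different stages of S phase, and there's no need to record them separately for this experiment. Different parts of the genome replicate at different times, and a 30-minute pulse is short enough to catch each cell at roughly one stage:

- Evenly filled nuclei are usually in early S, when many small replication sites across the euchromatin blur together.
- Speckled nuclei are generally in early to mid S, as the sites become more distinct.
- Nuclei with a rim and a few bright spots are in mid to late S, copying heterochromatin at the nuclear edge and in dense clumps.

Blastema cells cycle out of step with one another, so this mixture is just what you'd expect. All three count as positive, and your blank control and agreement with hand counts give you good reason to carry on as you are.

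Scoring the patterns would only be worthwhile if you later wanted to know whether the inhibitor alters progression through S phase, and sequential EdU and BrdU pulses would test that better. Keep the raw stacks, and save an example of each pattern for whoever counts next, since the sparse late ones are the easiest to overlook.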